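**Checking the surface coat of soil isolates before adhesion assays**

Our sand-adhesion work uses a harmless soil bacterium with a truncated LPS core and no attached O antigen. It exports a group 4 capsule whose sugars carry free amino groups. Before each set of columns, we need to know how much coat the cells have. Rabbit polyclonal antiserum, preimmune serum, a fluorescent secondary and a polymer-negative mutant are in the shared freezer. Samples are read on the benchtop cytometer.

The cytometer sees only the coat that survives preparation. Loose capsule probably sheds during washes, so live staining can read low and erratically.

1. Pellet mid-log cells once, gently. Skip rinsing, which risks losing polymer.
2. **Fix before any wash.** Agitate overnight at room temperature at 2 × 10^7 cells/mL in PBS with 0.5% formalin. Formaldehyde probably anchors capsule through its amino groups. Omit Tris, glycine and BSA, which consume fixative.
3. Wash out the fixative to protect the antibodies, then add titrated antiserum for one hour at 4°C.
4. Wash in PBS with 1% BSA to limit background, and add secondary for one hour on ice.
5. Wash and preserve the stain with 4% formalin for 20 minutes on ice. This cannot replace step 2.
6. Acquire, and subtract the secondary-only mean to remove background.

Evidence comes from just one polymer, so first stain split cultures live and fixed, including mutant and preimmune controls. Adopt fixation if the signal becomes stronger and steadier while the controls remain negative.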